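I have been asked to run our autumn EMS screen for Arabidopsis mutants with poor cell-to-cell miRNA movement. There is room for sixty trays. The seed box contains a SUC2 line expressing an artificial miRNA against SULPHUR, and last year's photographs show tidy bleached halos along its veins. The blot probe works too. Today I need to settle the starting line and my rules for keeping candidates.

Most people would mutagenise that line and hunt for vanished halos. But phloem delivery via primary plasmodesmata helps create them, so I could overlook plants with defective secondary channels. I'll build an ATML1 version, making the epidermal miRNA cross secondary plasmodesmata before it bleaches anything visible. I'll pick M2 plants whose blades regain some green, preferably with epidermal silencing intact. Movement mutants can also contain less miRNA, so before binning any low expresser I'll compare its mesophyll/epidermis miRNA ratio with the parent's. If that is lower, the plant stays.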